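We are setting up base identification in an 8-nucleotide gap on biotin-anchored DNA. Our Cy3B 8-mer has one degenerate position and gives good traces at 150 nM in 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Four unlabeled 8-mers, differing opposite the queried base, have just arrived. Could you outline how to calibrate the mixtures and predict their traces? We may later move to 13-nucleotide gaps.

Build the calibration around a dwell time that drops as matched competitor rises. Although your gap has no designed toehold, 100–600 nM complementary oligo can substantially abbreviate binding. A model in which it only takes up empty sites would then predict events that are too long.

Begin with a reference target. Test the matching oligo and a single-mismatch oligo independently at 0, 100, 300, 450 and 600 nM. The mismatch should cost you far less signal.

Above all, obtain a fresh dwell fit for each mixture. You will often need two exponentials, whose lifetimes and populations give the mean τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

Next, see whether 1/τ = 1/τ₀ + kC describes the dependence on concentration C. Take k from your slope, since long-duplex exchange rates may be far too slow. Purely for scale, a drop from four seconds to two at 450 nM would mean k ≈ 6 × 10⁵ M⁻¹ s⁻¹.

Treat event frequency as its own measurement. Shorten the exposure to find out whether apparently blocked events are just too brief to detect, and finish with a competitor-free round to reveal lost sites.

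Then compare localizations per molecule, remembering that they combine frequency and duration. Work at the dose with the strongest match-to-mismatch contrast, trying 450 nM first. Cycle through all four competitors and assign the base that pairs with the strongest suppressor. Reject thinly sampled molecules and validate against known targets.

For 13-nucleotide gaps, each degenerate position dilutes the exact probe fourfold. Try 0.5 µM probe with 1.5 µM competitor for three such positions, or 1 µM with 2 µM for five. Use a quenched probe for low background and 15–20% formamide for transient binding.

Evidence from different groups is uneven, and active displacement remains unproven. Repeat the dwell series whenever the gap or buffer changes, and revert to blocking alone if it is level.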